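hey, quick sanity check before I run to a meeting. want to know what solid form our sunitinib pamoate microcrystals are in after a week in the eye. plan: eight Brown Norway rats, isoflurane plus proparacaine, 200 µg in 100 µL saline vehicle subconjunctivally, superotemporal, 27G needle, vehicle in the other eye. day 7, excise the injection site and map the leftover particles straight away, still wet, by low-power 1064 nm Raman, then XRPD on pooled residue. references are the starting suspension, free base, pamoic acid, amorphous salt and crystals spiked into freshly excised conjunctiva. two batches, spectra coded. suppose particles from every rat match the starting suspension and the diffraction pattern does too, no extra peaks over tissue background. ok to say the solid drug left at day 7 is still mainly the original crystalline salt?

My first question is whether a week-old depot could match the references while being something different. The recovered particles sit in wet tissue, which adds background and could hide small spectral changes. However, the crystals spiked into fresh conjunctiva show what unchanged salt looks like in nearly the same surroundings. Inflammatory cells or a thin capsule would add mostly broad protein and lipid bands, which would not imitate the drug's fingerprint. Sunitinib is coloured and fluorescent, but low-power 1064 nm excitation of wet material limits both fluorescence and heating.

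Next I wonder about amorphous material, since it gives no sharp diffraction peaks and its halo could disappear into the tissue background. XRPD alone would therefore not justify "mainly". But you also have Raman maps and an amorphous reference, so a largely amorphous residue should show broadened or shifted bands. Conversion to free base or pamoic acid is similarly covered, and a new hydrate or polymorph should move the diffraction peaks even without a matching reference. A thin altered surface layer could escape both methods, but your wording allows for that.

Could handling restore the original form? Residue might dry and revert before diffraction, but the immediate wet Raman measurement comes first and should reveal that difference. Pooling could conceal one unusual animal, except that particles from every rat match individually. I also considered that converted drug might dissolve faster and leave only the original crystals behind. That would undermine a claim about the whole dose, whereas yours concerns only the solid that remains.

I would go ahead as planned. If the results come out as you describe, I am fairly confident you can say that the solid drug remaining at day 7 is still mainly the original crystalline salt. The risk that both methods would miss a major change in form looks low.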